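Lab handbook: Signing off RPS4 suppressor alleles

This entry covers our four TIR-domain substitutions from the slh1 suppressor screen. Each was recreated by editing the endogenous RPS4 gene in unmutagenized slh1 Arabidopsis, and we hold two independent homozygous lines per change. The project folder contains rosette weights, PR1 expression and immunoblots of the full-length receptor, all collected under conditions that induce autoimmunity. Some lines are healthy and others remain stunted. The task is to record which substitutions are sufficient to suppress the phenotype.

1. Check how the receptor was expressed. Transient overexpression with a partner can conceal TIR defects, which is why tobacco tests also need the TIR fragment expressed alone. These lines express RPS4 from its own locus in the plant of interest, so score them directly, without making fragments.

2. Compare each line with unedited slh1 and healthy wild-type plants grown alongside it. Autoimmunity depends on growth conditions, so the unedited plants must be stunted for the comparison to count.

3. Require the two independent lines to agree, because an unintended edit could also restore growth.

4. Record a substitution as a suppressor when growth recovers and PR1 expression falls. Together, these show that the defense response has subsided.

5. Consult the blot to describe the defect. Normal abundance points to impaired function, whereas low abundance may itself explain suppression.

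6. Record a substitution as insufficient when its lines match unedited slh1. The plant has answered the question directly, so search the original isolate for another causal mutation.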